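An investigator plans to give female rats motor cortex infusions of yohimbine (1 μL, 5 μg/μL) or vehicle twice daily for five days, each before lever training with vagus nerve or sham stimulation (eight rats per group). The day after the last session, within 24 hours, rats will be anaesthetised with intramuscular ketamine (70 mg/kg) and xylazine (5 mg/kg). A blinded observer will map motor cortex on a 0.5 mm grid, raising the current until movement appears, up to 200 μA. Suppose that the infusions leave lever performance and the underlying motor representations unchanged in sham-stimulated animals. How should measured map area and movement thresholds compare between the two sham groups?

Microstimulation mapping finds the lowest current that evokes movement at each cortical site. On a 0.5 mm grid, each site responding at or below 200 μA contributes 0.25 mm² to the map. The measurements therefore depend on both the underlying representation and excitability under anaesthesia: deeper anaesthesia raises thresholds and loses marginal sites, while lighter anaesthesia does the reverse.

Xylazine is an α2 agonist and yohimbine is used to reverse it, so it is worth asking whether leftover yohimbine could lower thresholds and enlarge the measured map. Enough would have to remain at mapping to oppose the xylazine. Each infusion contains only 5 μg, roughly 0.02 mg/kg in a 250 g rat, whereas reversal takes roughly 1–2 mg/kg given during anaesthesia. Even all ten infusions, with no elimination, would total only about 0.2 mg/kg. The concentration at the cannula is initially high, but yohimbine is a small, lipophilic, reversible antagonist, and it has overnight to diffuse away and wash out into the blood. Xylazine's sedation also arises largely in the brainstem, far from the infusion site. Carryover is thus very unlikely to shift the measurements appreciably.

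The two sham groups should have similar map areas and similar movement thresholds, differing only by ordinary variation between animals. Their representations are the same, and they share the cannulation, infusion volume, training, anaesthetic and blinded mapping procedure.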